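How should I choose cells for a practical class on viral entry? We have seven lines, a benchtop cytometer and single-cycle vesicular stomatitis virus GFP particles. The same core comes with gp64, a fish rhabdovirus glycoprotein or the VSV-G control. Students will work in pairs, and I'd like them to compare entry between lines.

Be careful about letting one control vouch for everything. It can suffer setbacks that the tests don't share, making corrections overshoot. Chemists measuring chlorine with lead ions find that phosphorus depletes those ions more than the chlorine signal, so normalising gives too much chlorine.

Your equivalent is a line that admits VSV-G poorly. You might reject it, or your students might calculate inflated ratios from it.

Such a line can still be infected efficiently through another glycoprotein, probably because only VSV-G entry is impaired. Try all three stocks on all seven lines, with dose-matched envelope-free particles for background. Any reproducibly positive envelope shows that the line can report entry. Have students use unsaturated doses and compare each stock with itself on one susceptible line, treating VSV-G as simply the third envelope.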